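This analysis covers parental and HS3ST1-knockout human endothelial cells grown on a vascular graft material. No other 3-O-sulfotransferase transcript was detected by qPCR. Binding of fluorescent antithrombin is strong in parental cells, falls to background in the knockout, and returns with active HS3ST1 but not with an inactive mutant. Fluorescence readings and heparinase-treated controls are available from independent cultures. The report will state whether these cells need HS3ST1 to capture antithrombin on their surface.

First, match the claim to what the probe detects. Antithrombin staining misleads when it is taken to show that all 3-O-sulfate is gone, since other motifs can persist even without detectable transcripts. Here antithrombin binding is itself the outcome, so motifs it ignores cannot change the answer, and no structural analysis is needed. We will subtract the heparinase-treated background, normalize to parental cells, and compare the lines using independent cultures as replicates. Loss of binding, restored only by active enzyme, will be reported as showing that capture requires HS3ST1 activity.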